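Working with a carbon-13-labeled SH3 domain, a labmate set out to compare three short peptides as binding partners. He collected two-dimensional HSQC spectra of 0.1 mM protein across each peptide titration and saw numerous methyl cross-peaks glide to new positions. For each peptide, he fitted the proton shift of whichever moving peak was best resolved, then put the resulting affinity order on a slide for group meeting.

In simple 1:1 binding under fast exchange, every responding proton reports the same bound fraction, but with unequal reliability. Tiny or almost linear shifts can yield wild constants, so even a beautifully resolved peak can misplace a peptide.

He should first fit every resolved methyl individually to δ = δ₀ + Δδmax·[S − √(S² − 4PL)]/(2P). Here P and L are total protein and peptide, and S = P + L + Kd. Curves that never bend cannot establish an order.

Where the large, saturating shifts agree, he should fit one global Kd per peptide, leaving δ₀ and Δδmax free for each methyl. Such pooling is supported for proteins and favors the informative peaks. The slide should show these constants, their bootstrap intervals and the individual spread. If large, saturating shifts still conflict after checks on pH, metals and referencing, it should list their apparent constants separately.

He should then rerank with each methyl excluded, flagging any reversal as dependent on that probe. An order that will guide further work deserves an independent binding assay.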